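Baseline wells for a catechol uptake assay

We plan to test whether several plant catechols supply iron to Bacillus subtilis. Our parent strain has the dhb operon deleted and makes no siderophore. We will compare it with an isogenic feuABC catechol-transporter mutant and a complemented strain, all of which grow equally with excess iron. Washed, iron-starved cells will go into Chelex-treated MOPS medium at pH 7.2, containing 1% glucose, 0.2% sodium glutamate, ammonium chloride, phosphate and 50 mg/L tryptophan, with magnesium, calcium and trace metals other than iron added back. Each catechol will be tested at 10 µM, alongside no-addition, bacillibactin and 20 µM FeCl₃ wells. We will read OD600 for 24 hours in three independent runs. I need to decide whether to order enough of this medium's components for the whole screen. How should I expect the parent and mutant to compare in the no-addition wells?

FeuABC should only give the parent an advantage when there is an iron complex for it to import, so the comparison depends on whether the cells or the medium supply a suitable ligand. Deleting the dhb operon removes both bacillibactin and its precursor, dihydroxybenzoate. That matters because a block later in the pathway could have left the cells secreting a usable catechol. Washing should remove most of anything carried over from the starter culture.

Your ingredients offer no likely substitute. MOPS binds iron poorly. Glutamate binds it weakly, but does not form the kind of complex that FeuA recognizes. Phosphate tends to make ferric iron less available, and would do so for both strains. Tryptophan is aromatic but is not a catechol, and I would not expect B. subtilis to turn it into a meaningful supply of one. Growth on glucose can release organic acids that help dissolve trace iron, but ferric citrate and unchelated iron have their own uptake systems, which your mutant retains.

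Some iron will probably return with the magnesium, calcium and trace metal stocks added after Chelex treatment, and the cells may still hold a small reserve. You could therefore see a few doublings, with some variation between runs. That would raise the baseline for all three strains without favoring the parent. A general growth defect in the mutant is also unlikely, given that the strains grow equally with excess iron.

I would expect the parent, mutant and complemented strain to grow poorly and about equally in the no-addition wells. I am fairly sure of the similarity, and less sure of the final OD, which depends on residual iron. Bacillibactin should favor the parent and complemented strain, while FeCl₃ should improve growth of all three, so your planned controls already show how much room there is to detect a catechol effect. Go ahead and order the components for the whole screen.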